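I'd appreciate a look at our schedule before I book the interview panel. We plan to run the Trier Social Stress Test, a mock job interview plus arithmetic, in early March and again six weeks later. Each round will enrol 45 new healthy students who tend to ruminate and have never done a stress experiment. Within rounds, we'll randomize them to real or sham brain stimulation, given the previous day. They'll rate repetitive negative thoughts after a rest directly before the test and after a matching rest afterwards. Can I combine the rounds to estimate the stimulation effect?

Yes, combine them. A six-week gap is a concern when the same people come back for another test. Among healthy young high ruminators, roughly 40% show a rumination increase larger than measurement error the first time and hardly any do on returning, when the reference is an early rest followed by control tasks and brain stimulation.

Your April students are new recruits. Only the panel repeats the experience, and every participant contributes a first response, measured from a rest that ends as the test begins. You have an ordinary parallel-group experiment recruited in two batches.

Randomize in roughly equal numbers within each round, keep the panel unaware of allocation, and use the same script throughout. Regress the final rumination score on treatment, the pre-test score and round. Including round reflects how you randomized and absorbs general differences between March and April. Because the pre-test rating comes after stimulation, describe the estimate as the effect on post-stress rumination for a given starting level.

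Book both dates and analyse all 90 students together.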